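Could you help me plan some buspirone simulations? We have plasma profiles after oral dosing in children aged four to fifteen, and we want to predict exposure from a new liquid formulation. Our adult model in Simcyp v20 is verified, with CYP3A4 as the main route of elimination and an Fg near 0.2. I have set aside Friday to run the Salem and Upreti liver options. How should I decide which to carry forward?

Your plasma levels come from the small share of buspirone that survives the gut wall and then the liver. With your Fg, halving gut activity nearly doubles AUC. Simply swapping liver options would mislead you, because v20 attaches a maturing intestine to Salem and an age-independent one to Upreti.

Spend Friday on six simulations. Note the default intestinal settings, then pair each liver option with three gut curves that you enter yourself: maturing, flat and a copy of the Upreti hepatic parameters. Leave CYP3A5 ontogeny alone. Export enzyme abundances, Fg and clearance by age to see that your entries took effect.

For AUC, peak and trough, compute FE = predicted/observed and then 10^mean(|log10 FE|). Carry forward a pairing that scores low, at most 2 and ideally at most 1.25, and whose FE barely trends with age. Should the winning liver change with the gut curve, your data cannot settle liver maturation.

Upreti in both organs may do well, but findings are mixed and may not transfer to buspirone, so let your own profiles decide.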